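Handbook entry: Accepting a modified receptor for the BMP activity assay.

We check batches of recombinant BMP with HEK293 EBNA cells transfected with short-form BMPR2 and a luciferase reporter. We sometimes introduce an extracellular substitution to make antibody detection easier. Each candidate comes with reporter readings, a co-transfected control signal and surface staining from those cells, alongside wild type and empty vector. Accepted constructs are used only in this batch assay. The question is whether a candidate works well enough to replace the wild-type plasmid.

Make the decision from the HEK293 EBNA data. Extra hosts are needed when a result from production cells is meant to show that a variant works in a patient's tissues. Such cells can hide a defect in signalling or surface delivery, possibly because they fold marginal proteins well. Here the construct will only ever work in the line in which it was tested, so any help that the cells give it will also be there in routine use.

1. Confirm that wild type signals clearly above empty vector. Without that gap, the readings may reflect only the cells' own receptors.
2. Use a DNA amount below saturation, because excess receptor can make a weak construct look as good as a strong one.
3. Serum-starve the cells and include wells without ligand. Short-form BMPR2 can signal without added BMP, and this background narrows the useful range.
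4. Run the candidate, wild type and empty vector together across the usual BMP dilutions. Shared timing and reagents make the curves comparable.
5. Divide each reporter reading by its co-transfected control to allow for differences in DNA uptake. At doses with a clear wild-type response, express activity as (candidate − empty vector)/(wild type − empty vector), which removes the host's contribution.
6. Check surface staining with an antibody that recognises both forms equally, so that altered recognition is not mistaken for altered expression.
7. Repeat with independent transfections to allow for daily variation. Accept the candidate if its background, dose response and surface level meet the assay's existing limits.

Record the construct as suitable for the HEK293 EBNA batch assay and put it into service. Testing in endothelial cells would not change this decision.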